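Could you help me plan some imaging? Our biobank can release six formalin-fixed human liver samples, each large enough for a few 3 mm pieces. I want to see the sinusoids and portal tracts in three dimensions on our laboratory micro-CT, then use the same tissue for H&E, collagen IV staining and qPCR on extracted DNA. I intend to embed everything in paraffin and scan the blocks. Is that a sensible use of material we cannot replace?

Embed just one piece for now, and keep the rest available for freeze-drying. Unoptimized paraffin scans show only coarse liver architecture, whereas unstained, freeze-dried liver shows sinusoids and some nuclei and still stains well afterward. That advantage was judged visually, and results differ between labs. Optimized wax scans can resolve nuclei, although liver may need days on specialized equipment. Scan a narrow core for hours to days, with drift correction and phase retrieval, and compare it with a stained section.

If contrast is inadequate, acidify an adjacent piece for 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid. Wash, dehydrate through graded ethanol, snap-freeze in liquid nitrogen and lyophilize for 24 hours. Scan dry, rehydrate and embed. Expect roughly 30% of the volume to remain, an estimate from very few pieces.

On limited evidence, drying lowers DNA sequencing quality, so test your qPCR on an offcut. Keep paraffin if it shows the sinusoids. Otherwise, switch once detail improves and both shrinkage and amplification prove acceptable.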